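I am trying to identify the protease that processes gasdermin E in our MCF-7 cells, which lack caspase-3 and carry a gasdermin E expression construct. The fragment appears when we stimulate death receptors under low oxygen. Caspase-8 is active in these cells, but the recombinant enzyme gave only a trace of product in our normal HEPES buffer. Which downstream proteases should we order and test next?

Retest caspase-8 at pH 6.5, 7.0 and 7.4 before ordering anything. Use 100 nM enzyme and 2 µM substrate for two hours, with enzyme-free partners. Oxygen-starved cells can acidify, and ordinary buffer understates how well caspase-8 cleaves gasdermin E at 6.5. It targets Asp270 just as caspase-3 does, and appears to manage without that enzyme in acidified cells, so there may be no missing protease. This route is not firmly established. Check it by measuring cytosolic pH under low oxygen, matching your assay to that value and depleting caspase-8.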